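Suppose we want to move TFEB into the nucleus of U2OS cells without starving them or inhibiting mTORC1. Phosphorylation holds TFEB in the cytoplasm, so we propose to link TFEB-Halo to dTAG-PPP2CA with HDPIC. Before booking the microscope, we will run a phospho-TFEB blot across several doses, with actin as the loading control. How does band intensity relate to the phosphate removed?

Let T be the amount of TFEB in a lane and f the fraction phosphorylated at the antibody's site. Within the linear range, the phospho-signal is P = a × f × T, where a is a detection constant. Comparing a treated lane (1) with vehicle (0) gives

P₁/P₀ = (f₁/f₀) × (T₁/T₀).

Halving T therefore looks exactly like halving f. Actin corrects for the lysate loaded, but leaves in any change in TFEB per cell. That change is real here, since HDPIC, like PhosTAC7, progressively lowers TFEB-Halo in U2OS cells as the dose increases, without the mobility shift of dephosphorylation.

A total TFEB antibody supplies S = b × T, with its own constant b. Dividing cancels T, so

(P₁/S₁)/(P₀/S₀) = f₁/f₀.

This gives the change in phosphorylation. To assign it to the tagged enzyme, we require that it occur with compound and active PPP2CA, but not with inactive H118Q.

Finally, our goal calls for a pairing known to reduce f. We therefore build TFEB-dTAG and bromoTAG-PPP2CA, apply 100 nM BDPIC for two hours, and image those cells.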